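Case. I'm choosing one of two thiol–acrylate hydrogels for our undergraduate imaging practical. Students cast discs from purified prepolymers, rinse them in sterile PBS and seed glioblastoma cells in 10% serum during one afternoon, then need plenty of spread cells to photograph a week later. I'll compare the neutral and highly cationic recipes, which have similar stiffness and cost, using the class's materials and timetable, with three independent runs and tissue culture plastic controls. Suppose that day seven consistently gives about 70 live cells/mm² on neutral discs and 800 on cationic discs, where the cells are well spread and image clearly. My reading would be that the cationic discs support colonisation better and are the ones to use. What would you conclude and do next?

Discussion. Your reading leans most on the idea that plentiful cells on day seven reflect a surface that treats cells well throughout the week. You haven't watched the intervening days, so suppose that is false. Highly cationic materials can damage membranes, and these discs might kill many cells on contact, then become hospitable as serum proteins coat them. The survivors could multiply to 800 per square millimetre, while the neutral discs harm nothing but give cells little to grip.

That is plausible, although better protein adsorption and attachment explain the result more simply. More to the point, both accounts lead to the same choice. Your students need spread cells after a week, and you have measured exactly that. Early losses would matter if you claimed that the gel was nontoxic or improved initial attachment, but colonisation by day seven already includes them.

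Could the advantage disappear in the classroom? It might if your trial discs had been soaked for days while the students' discs got a quick rinse, leaving different amounts of unreacted material. However, you are using their purified prepolymers and their timetable, so that difference does not arise. A lucky casting is also a poor explanation for an elevenfold gap that holds across three independent runs, and the plastic controls would reveal an unhealthy batch of cells.

Could the counts themselves mislead you? Charged gels can bind dyes and produce background, but that would hardly mimic clearly imaged, well spread cells. Loosely attached cells might wash off the neutral discs during handling, but those would be lost to your students too. Crowding might spoil the photographs, yet 800 cells per square millimetre allows about 1,250 square micrometres each, and your images already show that this is enough. With stiffness and cost similar, nothing is left to favour the neutral recipe.

I would conclude with considerable confidence that the cationic discs support better colonisation at one week under your class conditions. Choose that recipe and write the procedure you tested into the practical handout, with no further experiments.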